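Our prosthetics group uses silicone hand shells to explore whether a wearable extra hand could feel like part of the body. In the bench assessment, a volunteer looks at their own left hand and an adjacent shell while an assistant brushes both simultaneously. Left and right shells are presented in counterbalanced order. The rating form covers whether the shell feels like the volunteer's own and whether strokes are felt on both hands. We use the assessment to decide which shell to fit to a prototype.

1. Keep ownership and dual-touch scores apart. With the real hand in view, a wrong-sided shell may produce convincing touch on both hands despite weaker ownership. A total score could make the shells look interchangeable.
2. Use "The shell felt like my hand" as the primary item. Volunteers might reject "two left hands" merely because they can see a right shell.
3. Subtract right-shell ownership from left-shell ownership for each volunteer, and calculate t = mean difference/(SD of differences/√n). Pairing removes personal differences in overall willingness to agree.
4. Allow roughly 25 volunteers for ratings, then refine that number with a pilot. Side tends to have a moderate effect, and our shells may behave differently from rubber hands.
5. Report the dual-touch difference separately, with its confidence interval. Its insensitivity to side rests on little evidence, so it needs checking on our equipment.
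6. Base the choice of shell on the ownership comparison. Feeling strokes on a shell does not establish that it feels like part of the body.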